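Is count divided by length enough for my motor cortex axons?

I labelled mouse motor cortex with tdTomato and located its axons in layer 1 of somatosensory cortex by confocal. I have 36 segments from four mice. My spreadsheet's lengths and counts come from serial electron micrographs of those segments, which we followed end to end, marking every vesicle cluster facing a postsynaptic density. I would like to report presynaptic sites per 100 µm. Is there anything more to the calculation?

**Best answer**

Divide the number of presynaptic sites by the reconstructed length and multiply by 100. That is the right estimate for your data.

Extra work is needed when the things counted are swellings in a fluorescent fill. Some swellings have no synapse, and some synapses produce no swelling. The size of those errors varies between labs and preparations, so people with such counts need to check them by electron microscopy or give a sensitivity range.

Your counts already come from synaptic structures seen along the whole of each segment. A bulge holding only a mitochondrion never entered your spreadsheet, while a synapse on a thin shaft did. The tdTomato served to find the axons. Applying a correction meant for optical counts would introduce a bias.

You can go ahead as usual:

1. Fix the counting unit. For presynaptic sites, count a terminal once even if it contacts two spines, and say so in the methods.
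2. Take each length along the axon's three-dimensional centreline, using the correct pixel size and section thickness. Count and length should cover the same stretch.
3. For each mouse, sum the sites, divide by the summed length in micrometres and multiply by 100. Keep segments with no sites in the total length.
4. Show all four mouse values with their mean and an interval based on variation between mice. Segments from one animal are not independent replicates.
5. State the pathway, layer, fixation and synapse criteria, and note that lengths refer to processed tissue.

Label the result as presynaptic sites per 100 µm of axon, identified by electron microscopy.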